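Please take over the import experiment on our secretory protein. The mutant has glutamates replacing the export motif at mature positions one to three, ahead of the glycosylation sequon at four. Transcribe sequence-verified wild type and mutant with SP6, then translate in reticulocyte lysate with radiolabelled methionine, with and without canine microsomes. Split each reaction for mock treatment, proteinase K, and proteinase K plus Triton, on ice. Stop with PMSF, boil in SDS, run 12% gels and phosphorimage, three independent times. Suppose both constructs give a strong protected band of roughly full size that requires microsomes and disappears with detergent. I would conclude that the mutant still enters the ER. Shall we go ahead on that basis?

Placing glutamates just after the signal peptide and beside the sequon could change signal cleavage or glycosylation without preventing import. If you were scoring entry by a glycosylation shift, the mutant could therefore look defective simply because it was a poorer substrate for the transferase. Protease protection does not depend on either modification. Signal removal takes off roughly 2 to 3 kDa and a glycan adds roughly as much, so exact mobility would be ambiguous, but your reading only needs a band of about full size.

The mutation could also make the protein fold or aggregate into something that resists proteinase K. That material should survive without microsomes, however, and you test each construct under that condition. Protein stuck to the outside of the vesicles should be digested, while a chain stalled partway through the channel should leave a shorter fragment. Neither readily explains a strong, nearly full-length band that needs membranes and is lost when Triton opens them.

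Leaky vesicles or protease that remained active during solubilisation would destroy imported protein, so they would weaken your result and could not plausibly create it. Digestion on ice, followed by PMSF and boiling, limits both. Incomplete digestion would show up in the lanes without microsomes.

The remaining limit is that the mutant could enter more slowly than wild type and still accumulate a strong band by the end of the reaction. That would matter if you claimed equal efficiency or normal secretion from cells, but you are claiming only that entry still occurs, and the mutant's own control lanes support that.

I would go ahead as planned. If you see the pattern you describe, I would be confident that the mutant enters the ER in this cell-free system, with little risk that the protection is an artefact.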